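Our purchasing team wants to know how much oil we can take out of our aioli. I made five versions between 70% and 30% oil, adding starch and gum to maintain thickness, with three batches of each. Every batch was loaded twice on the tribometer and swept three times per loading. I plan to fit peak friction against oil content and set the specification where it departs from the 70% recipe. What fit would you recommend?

The values you feed into the fit may matter more than its shape. Fit each sweep separately, including the first. Aioli changes as it is sheared and warmed, and the versions with most thickener may show the steepest fall in friction. Using only sweeps 2 and 3 could flatten the trend and persuade you to remove too much oil. An overall average would also weaken it.

Find the low-speed peak in every curve. Within each batch, average the two loadings' first-sweep peaks, then their second, then their third. Plot these batch means against oil content in three panels, starting with straight lines and allowing curvature if the residuals require it. Decide what excess friction is acceptable, and choose the lowest oil level that stays within it in all panels, allowing for batch variation.

Also check that the high first reading recurs when fresh aioli goes onto cleaned, used pins. If so, permanent wear cannot account for the drop. Taste the chosen recipe before fixing the specification, since no sweep is known to represent eating best.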